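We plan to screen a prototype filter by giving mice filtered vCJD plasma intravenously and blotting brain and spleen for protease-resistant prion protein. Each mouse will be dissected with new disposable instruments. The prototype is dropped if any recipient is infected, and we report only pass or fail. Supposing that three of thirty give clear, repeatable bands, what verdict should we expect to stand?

Carryover at dissection is the natural worry, but your disposable instruments deal with it.

You are relying on one marker, and cases that lack a marker get counted as negatives. A Listeria lineage PCR, for example, misses family members that have lost its target gene. Your blots may likewise miss mice with deposits confined to the spinal cord, or with disease but no detectable abnormal protein, so more than three could be infected.

To mislead you, however, those misses would have to change the decision. They can only add infections, and one is already enough to reject the prototype.

Expect a fail. Run the blots as planned and, given those bands, drop the filter without further tissue work.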